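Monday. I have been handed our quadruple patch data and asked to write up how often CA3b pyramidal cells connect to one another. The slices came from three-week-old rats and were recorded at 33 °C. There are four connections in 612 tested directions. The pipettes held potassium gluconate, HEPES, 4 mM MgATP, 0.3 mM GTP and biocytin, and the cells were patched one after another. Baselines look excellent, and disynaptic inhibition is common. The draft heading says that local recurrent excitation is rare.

What catches my eye is the ATP and GTP in four pipettes, each pushed through the same small region under positive pressure. Spilled nucleotides may suppress transmission before the first sweep. In rat CA3, that could make 4–5% connectivity look like 1% or less. Good baselines cannot exclude it, and neither can the inhibition, which can survive while these connections are hidden. Papers using similar recipes may share the problem.

So my priority is a second internal with neither nucleotide. I will interleave it with ours in separate slices, holding age, temperature, subregion and soma spacing constant. I need around 500 directions with each to tell 1% from 4%. I will keep pressure low, avoid repeat approaches and track rundown. Then I will compute connections over tested directions for each, and the nucleotide-free rate over the standard rate, with intervals that treat each rat as a cluster.

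I am tempted to blame cut axons, but the biocytin lets me check. If traced axons often touch the dendrites of silent partners, cutting is a poor explanation, even though contacts need not be synapses.

I would also like an estimate involving no pipettes. That means sparse expression of a soma-targeted voltage indicator, imaged at 1 kHz at room temperature. Both source and target must fire at least ten spontaneous spikes. I will average the target on the source's spikes, scale by its own spike height, and look for onset within about 2 ms, a fast rise and a slow decay. Noisy directions and those with cross-talk, likeliest within 50 µm, leave both counts. Unconnected neighbours should stay flat, and an AMPA receptor blocker should abolish responses. I will miss weak ones.

The spill explanation is unproven and the effect size poorly established, so my own comparison must decide. For now I will delete that heading and report a detection rate alongside the recipe.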